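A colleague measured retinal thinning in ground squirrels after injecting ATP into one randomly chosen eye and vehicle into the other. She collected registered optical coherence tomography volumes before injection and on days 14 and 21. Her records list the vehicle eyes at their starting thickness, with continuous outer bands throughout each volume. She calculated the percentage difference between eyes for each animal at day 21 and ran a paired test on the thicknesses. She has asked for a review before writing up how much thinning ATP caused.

Her analysis is appropriate, and she can go ahead with it.

A comparison between eyes fails when treatment also harms the reference eye. This can happen in ground squirrels given damaging intravitreal doses of sodium nitroprusside. Both retinas may thin, leaving a small difference despite substantial injury, and separate vehicle-only animals are then needed.

She used ATP, for which that problem has not been seen. Evidence about ATP is sparse, so the deciding fact is in her own records: the vehicle eyes were unchanged from baseline in both thickness and band structure. They are a sound reference, and pairing has the advantage of matching age, season and individual biology.

She should finish the analysis in the ordinary way.

1. Keep day 21 as the main endpoint, and show day 14 as supporting information about the time course.
2. Confirm layer boundaries with treatment labels hidden, using several corresponding locations in each pair of eyes.
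3. Average those locations to obtain one outer retinal thickness per eye. Locations within an eye are not independent replicates.
4. For each squirrel, calculate vehicle thickness minus ATP thickness. Express percentage thinning as 100 × (1 − ATP thickness/vehicle thickness).
5. Plot the pairs and inspect their differences. Use a paired t-test if these are roughly normal, or a paired permutation test otherwise. Report the mean effect, its 95% confidence interval and the number of animals.
6. Describe lesion extent and outer band integrity, and state how many ATP eyes were affected. Keep animals that did not respond in the analysis, because dropping them would exaggerate the average effect.

The write-up should mention that the vehicle eyes remained stable. She needs neither an additional control cohort nor an adjustment to her estimate to answer this question.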